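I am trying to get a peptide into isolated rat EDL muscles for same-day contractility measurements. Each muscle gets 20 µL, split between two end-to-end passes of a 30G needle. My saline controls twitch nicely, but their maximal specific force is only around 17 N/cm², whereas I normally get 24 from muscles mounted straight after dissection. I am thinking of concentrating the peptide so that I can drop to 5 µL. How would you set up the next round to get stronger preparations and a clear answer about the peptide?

Hold off on concentrating it, because the needle is the likelier cause. Two lengthwise passes can take away about 30% of maximal force with nothing injected, and 0.7 × 24 is about 17. Your saline volume probably contributes nothing measurable. The needle looks too thin to do this, but a long track may cross many oblique fibers, although that explanation is untested.

First, compare untreated muscles, muscles given two dry passes, and muscles given two saline passes, all on the same timetable. Untreated minus dry is your puncture cost, and dry minus saline is your fluid cost. This also checks the 30% figure, which has only narrow support. Measure at 100–200 Hz, since a damaged muscle can still twitch well.

If the dry and saline values agree, try one pass or shorter tracks and measure again. Turn to the solution and its volume if saline is clearly worse.

Then fix the number, length and direction of passes, and test the peptide against identically injected vehicle. Show the absolute specific forces alongside the untreated values so that readers can see what delivery costs.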